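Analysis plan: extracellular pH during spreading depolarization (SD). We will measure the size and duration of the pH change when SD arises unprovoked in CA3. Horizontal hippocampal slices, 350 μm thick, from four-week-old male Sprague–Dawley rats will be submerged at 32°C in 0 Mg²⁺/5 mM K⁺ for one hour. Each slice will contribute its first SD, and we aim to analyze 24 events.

Replace the rats with three- to five-week-old C57BL/6 mice, and perfuse both above and below the slice. Even with this dual flow, rat slices mostly give seizure-like events and little or no SD, leaving almost nothing to analyze. About 80% of mouse slices develop SD within the hour with dual flow, against about 20% with flow above only.

Count a slowly recovering negative DC shift of a few millivolts as SD, and align each pH trace to its onset. Budget about 24/0.8 = 30 mouse slices, plus spares, all under dual flow.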